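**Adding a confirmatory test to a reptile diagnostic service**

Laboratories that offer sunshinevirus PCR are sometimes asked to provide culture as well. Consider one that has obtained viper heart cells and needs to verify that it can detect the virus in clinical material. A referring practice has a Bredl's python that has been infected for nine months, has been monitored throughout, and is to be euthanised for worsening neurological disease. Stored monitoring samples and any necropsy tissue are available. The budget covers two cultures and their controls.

Verification requires specimens likely to contain infectious virus, since otherwise a sound assay may appear to have failed. Brain is the intuitive choice, but in long-infected pythons it combines the most consistent lesions with very poor recovery. Lung inclusions are similarly misleading. Immune-mediated injury may contribute to the brain damage, although this is unproven.

The preferred specimen is an oral-cloacal swab selected from a series taken during life. Selection matters most, because shedding lasts for months but varies between dates and generally weakens after about seven months.

**Collection.** Combined oral-cloacal swabs are placed in buffered saline each week, and a portion is frozen. When time is short, several are taken and all archived swabs are retrieved.

**First culture.** The whole series is ranked by qPCR, and the swab with the greatest load is used, however early it was taken. No minimum load has been defined. The fluid is vortexed, clarified and passed through a 0.45 µm filter. Antibacterial and antifungal agents in the medium control the remaining flora.

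**Second culture.** Liver and kidney are collected at necropsy, pooled, homogenised and clarified. They tend to give the same answer, so little is gained by separating them. Brain and lung go to histology, and surplus fluid and tissue are frozen.

**Reading.** Cultures are passaged about weekly and examined for syncytia, beside controls inoculated with material from uninfected snakes. Supernatant qPCR confirms the result. If both cultures are negative, another high-load swab should be tried before the cells are blamed.

**Scope.** Growth from a swab demonstrates infectious shedding but does not locate virus within lesions, and negative organs do not rule out infection. These preferences come from sparse evidence in carpet pythons. A laboratory working with another host, another cell line or acute disease should check them against its own recovery records.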